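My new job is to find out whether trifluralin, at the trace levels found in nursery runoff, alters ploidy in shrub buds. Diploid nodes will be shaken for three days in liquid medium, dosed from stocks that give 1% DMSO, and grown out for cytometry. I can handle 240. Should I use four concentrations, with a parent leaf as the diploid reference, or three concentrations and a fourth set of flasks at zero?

Four concentrations would cover more of the range. But I'm looking for a small effect, and in that design every sample exposed to the chemical is also exposed to my way of applying it. Getting an agent into place has consequences of its own, and a reference that skips the process can't separate them out. In prime editing, just bringing the DNA-nicking enzyme to a reporter gene can reduce its protein with no edit made, so comparison with an untargeted enzyme exaggerates the editing.

Here, getting into place means three days of swirling in dilute DMSO. If that left a few polyploids at every concentration, I might announce that even the faintest residue doubles chromosomes.

The risk is real, because shaken, solvent-treated nodes can give tetraploid and mixoploid axillary shoots without any antimitotic. Stress may be why, and the rate is too poorly known for me to borrow a correction.

I'll take the second design, with 60 nodes per group. The zero flasks will get 1% DMSO and the same shaking and transfers. Besides counting survivors, I'll measure one shoot from each, tallying tetraploids and mixoploids separately. I'll blame trifluralin only where the confidence interval for its excess over those flasks lies above zero.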